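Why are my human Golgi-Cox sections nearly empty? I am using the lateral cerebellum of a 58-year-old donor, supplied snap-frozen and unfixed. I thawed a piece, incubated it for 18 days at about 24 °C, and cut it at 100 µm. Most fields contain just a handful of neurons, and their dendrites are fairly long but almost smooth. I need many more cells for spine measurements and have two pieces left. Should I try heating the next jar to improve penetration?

Brain that was frozen unfixed breaks itself down rapidly once it is thawed and warm. Your missing cells and smooth dendrites may well reflect that decay, which heating would accelerate. Staining close to 0 °C can reveal around four times as many neurons, with many more spines.

Cool your Golgi-Cox solution first. Trim the next piece to 3 mm while it is barely thawed, drop it in, and keep the closed jar in ice water, away from light, for 30 days. Never let the ice run out. Swap in cold, fresh solution on days 1, 8, 15, 22 and 28, then cryosection after three days in 30% sucrose. The long wait matters because fine structures fill slowly in the cold, well after the cell bodies appear.

You will probably see somewhat less of each dendrite's far end, which is a fair price for spine work. This advice rests on limited replication, so compare cell and spine counts with your existing slides at the same depth before committing your last piece.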